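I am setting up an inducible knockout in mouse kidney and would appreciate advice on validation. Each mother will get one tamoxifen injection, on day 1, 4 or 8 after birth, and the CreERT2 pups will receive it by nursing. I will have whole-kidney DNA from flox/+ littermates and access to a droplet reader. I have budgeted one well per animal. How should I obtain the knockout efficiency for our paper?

Your counts will arise from Cre cutting out the floxed segment, which leaves a new junction on the chromosome and releases a DNA circle. The usual assay compares a sequence inside that segment with one outside. Any surviving circle still registers as undeleted.

You will need three efficiencies, one per injection day. Measured deletion can shrink from tens of percent in newborns to around 1% after a week, far more than weight gain explains. That pattern is based on little evidence, so pilot your own locus across several litters.

Calculate percent deletion as 200 × (1 − R/R0), where R is the inside/outside ratio and R0 is its wild-type value. At 1%, the ratio moves just 0.005, easily lost in control scatter. Report such readings as upper bounds that assume no retained circles.

Confirm all three ages with a calibrated junction assay, including uninduced controls. At 1% deletion, 100 ng contains about 170 junction copies, but not all will be read. Budget extra wells for day 8 and merge them until you have at least 100 positives.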